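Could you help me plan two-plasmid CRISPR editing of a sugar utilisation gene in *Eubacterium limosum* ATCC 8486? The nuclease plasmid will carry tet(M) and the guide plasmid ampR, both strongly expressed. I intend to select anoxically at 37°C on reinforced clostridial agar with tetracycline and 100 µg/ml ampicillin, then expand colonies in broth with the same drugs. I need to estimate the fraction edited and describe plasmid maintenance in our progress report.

Your editing estimate depends on recovering cells with both plasmids, and these plates could leave you nothing to count. In this strain, ampR can fail on ampicillin agar. Carbenicillin selects at about 15–25 µg/ml, so you must lower the dose as well as change the drug.

First, compare nuclease-plasmid cells with and without a non-targeting ampR plasmid on your tetracycline agar plus 0, 10, 15, 20, 25 and 35 µg/ml carbenicillin, since double selection could shift the range. Confirm the chosen dose with matched, diluted inocula and an empty-vector control. Then transform beside a no-DNA control, verify both plasmids by PCR, and divide edited colonies by verified colonies genotyped.

In broth, ampR can protect against up to roughly 5 µg/ml ampicillin, but check that this stops cells lacking it. If the controls pass, you can write, "Ampicillin selected for ampR carriers in our broth." Writing "Liquid growth restores resistance by changing cell physiology" would present a guess as a finding.

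Start with 20 µg/ml carbenicillin, and validate selection before scoring edits.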